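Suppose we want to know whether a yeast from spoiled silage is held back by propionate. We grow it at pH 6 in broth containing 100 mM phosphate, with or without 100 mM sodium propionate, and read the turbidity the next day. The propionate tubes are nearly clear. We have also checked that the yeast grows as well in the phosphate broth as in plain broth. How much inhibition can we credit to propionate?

We cannot say yet. A buffer that is harmless alone can greatly strengthen an acid's apparent effect, or even reverse it, and our phosphate check contained no acid. So grow the yeast with and without propionate at 0, 10, 50 and 100 mM phosphate, all starting at pH 6. At each level, divide the blank-corrected turbidity with propionate by that without. If this ratio shifts, report each level separately, with final pH, since drift could also be responsible. The evidence for such interactions is narrow and bacterial, so let these tubes tell you about your yeast.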